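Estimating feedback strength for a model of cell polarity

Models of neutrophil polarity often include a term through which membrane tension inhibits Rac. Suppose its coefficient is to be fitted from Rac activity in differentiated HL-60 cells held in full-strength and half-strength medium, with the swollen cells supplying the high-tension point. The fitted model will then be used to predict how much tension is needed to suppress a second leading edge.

The coefficient is a change in Rac activity divided by a change in tension, and swelling does not supply that denominator. HL-60 cells without WAVE approximately double in volume at this dilution, with no detectable maintained rise in tether force over 3–15 minutes. Wild-type cells seem, from practical experience, to do likewise. Assuming a rise would build an invented number into every prediction.

Published responses differ among groups, so obtain the denominator from the cells being modelled. Measure their volume and tether force before dilution and throughout the Rac assay, holding supplements constant. Include an isotonic sham and a treatment with a known effect on force. Convert force f to apparent tension using T = f²/(8π²κ), where κ is bending stiffness, and subtract the sham's change.

An imprecise result or failed positive control calls for better measurements. A well-controlled result excluding a meaningful rise calls for stronger dilution and fresh measurements in intact cells. It does not show that feedback is absent. Fit the coefficient only once force clearly exceeds sham and other osmotic effects are controlled.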